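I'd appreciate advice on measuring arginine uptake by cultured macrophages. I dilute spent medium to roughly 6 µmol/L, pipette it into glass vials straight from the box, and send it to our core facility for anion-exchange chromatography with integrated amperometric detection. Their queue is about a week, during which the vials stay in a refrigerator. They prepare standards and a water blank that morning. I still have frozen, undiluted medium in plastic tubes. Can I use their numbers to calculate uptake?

Your samples spend a week in unwashed glass, while the facility's blank spends only hours there. Arginine hardly binds to this column, and glass gives a signal in almost the same position that keeps building in the cold. You might gain about 2 µmol/L, a third of your true level, which that morning's calibration cannot remove.

Send pure water in your glass vials and in polypropylene through the same queue, and request freshly filled controls of each. Have the facility report them as arginine equivalents, b. Your percentage error is about 100 × b/C, with C the true diluted concentration. At 6 µmol/L, you need b under 0.3 µmol/L for less than 5% error. Little is known about differences between vial brands, so rely on this check.

Meanwhile, dilute your frozen material into polypropylene, and ask for standards and blanks in it too. Include unused medium, both plain and spiked at three levels, looking for 90–110% recovery. Confirm its peak with a different separation, because good recovery cannot rule out co-elution.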